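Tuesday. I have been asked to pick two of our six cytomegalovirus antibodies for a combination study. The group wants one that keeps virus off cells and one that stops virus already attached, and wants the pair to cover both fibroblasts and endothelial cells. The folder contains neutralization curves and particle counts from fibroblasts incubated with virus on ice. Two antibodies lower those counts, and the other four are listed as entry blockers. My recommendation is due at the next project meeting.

Particle counts on ice may mostly reflect tethering to heparan sulfate and miss firmer receptor binding. Any of my four "entry blockers" could therefore halve retention at 37°C, and I might unknowingly pair two attachment inhibitors.

I need warm counts before choosing. I will preincubate virus with each antibody or an inactive control for two hours at 37°C, then split it among cold, warm and infectivity assays. Warm cells get virus for 20 minutes, followed by 100 minutes in medium with the same antibody before fixation. I will count all particles without protease stripping, using separate capsid and envelope labels to identify penetrated capsids by their missing envelope signal.

Dividing treated by control values gives me A for particles per cell and P for the penetrated fraction. My late-acting partner should have normal cold binding, A near one and low P. I must check both cell types, since the mechanism can differ.

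This temperature effect has little evidence behind it, so I will include early time points to check for degradation before reclassifying anything.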